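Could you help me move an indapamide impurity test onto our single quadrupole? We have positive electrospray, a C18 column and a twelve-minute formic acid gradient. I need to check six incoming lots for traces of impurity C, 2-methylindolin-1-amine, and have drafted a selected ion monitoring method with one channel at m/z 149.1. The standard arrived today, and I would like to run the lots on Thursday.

Add m/z 147.1 as your provisional main channel, leaving 149.1 as support. This readily oxidised amine can be detected chiefly as [M+H−2H]⁺, which your draft would never record. The balance may differ on your source, so scan fresh standard first and compare both channels in a spiked lot, choosing the better reproducible signal-to-noise ratio. Then establish retention times for impurity C and, if available, its degradant 2-methylindol-1-amine. Once protonated, that degradant has the same formula as the 147.1 ion, so your gradient must separate the two compounds.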